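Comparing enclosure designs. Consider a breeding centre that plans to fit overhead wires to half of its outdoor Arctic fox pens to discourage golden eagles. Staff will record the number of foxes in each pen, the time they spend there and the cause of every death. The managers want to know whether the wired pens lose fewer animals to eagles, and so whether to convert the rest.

The comparison depends on recognising eagle kills, and counting pierced skulls can miss them. In captive Arctic foxes, golden eagles sometimes leave punctures across the nape and shoulders while sparing the skull. Some victims also hold feathers in the mouth, even when largely consumed. For every death in either design, open the jaws, retain feathers for identification, and skin the nape and shoulders. Feathers call for investigation but do not prove a kill. Judge the wires on kills supported by wounds, tracks and images, set alongside total and unexplained deaths per fox-month.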